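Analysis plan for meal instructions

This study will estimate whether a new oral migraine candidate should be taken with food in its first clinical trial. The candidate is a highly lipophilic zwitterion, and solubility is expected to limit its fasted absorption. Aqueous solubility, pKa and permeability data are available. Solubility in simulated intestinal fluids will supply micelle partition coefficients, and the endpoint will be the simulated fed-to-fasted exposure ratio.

The customary first choice would be a fit to FaSSIF and FeSSIF. For the similar zwitterion GSK3640254, this yields reasonable fed exposure but excessive fasted exposure, so the ratio comes out low. Oleic acid, absent from both media, reduces that drug's fasted solubility about twofold.

We will therefore prepare supplemented media alongside the standard ones. The fasted version will contain 3 mM taurocholate, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. The fed version will contain 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL, in that order. Replicates will be assayed after 24 hours at 37 °C, at pH 6.5 (fasted) and approximately pH 5 (fed).

Each fasted and fed pair will receive its own fit of neutral and ionized coefficients, with no pooling. Fitted fasted solubility will be checked against measurement.

Supplementation's benefit is known only retrospectively for GSK3640254, and it leaves the variation of fed solubility with pH unresolved. If the recipes agree within replicate error in both states, we will retain standard media. In every other case, the supplemented coefficients will drive the primary analysis.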